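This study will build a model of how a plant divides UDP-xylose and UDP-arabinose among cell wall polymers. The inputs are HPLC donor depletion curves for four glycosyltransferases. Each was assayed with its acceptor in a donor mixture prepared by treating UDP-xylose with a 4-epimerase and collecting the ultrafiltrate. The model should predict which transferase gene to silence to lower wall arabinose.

Before fitting anything, we will add fresh UDP-xylose to the ultrafiltrate and look for epimerisation over one full assay period. Epimerase that escaped filtration would let a xylose-specific transferase deplete UDP-arabinose too, pointing the model at the wrong gene.

If activity appears, we will eliminate it by another route, verify its absence and the donors' survival, and repeat the assays, discarding the original curves as measures of preference. An enzyme will enter the model as an arabinose consumer only when it forms an identified arabinosylated product without donor interconversion.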